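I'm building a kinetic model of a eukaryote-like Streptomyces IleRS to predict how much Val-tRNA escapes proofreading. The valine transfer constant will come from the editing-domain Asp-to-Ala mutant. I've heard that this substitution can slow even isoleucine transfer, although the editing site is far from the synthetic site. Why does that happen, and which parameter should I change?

The cause isn't known. In one enzyme of this type, at least, transfer slows about 3.5-fold and steady-state isoleucine charging three- to fourfold. Altered tRNA binding or positioning is possible, so don't assign the loss to chemistry.

Measure single-turnover isoleucine transfer in both proteins at saturating enzyme, then valine transfer in the mutant. Don't derive these constants from turnover, which another step limits in wild type. Enter them as apparent rates, and model wild-type valine transfer, explicitly as an assumption, with k(Ile, wild type) × k(Val, mutant)/k(Ile, mutant).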